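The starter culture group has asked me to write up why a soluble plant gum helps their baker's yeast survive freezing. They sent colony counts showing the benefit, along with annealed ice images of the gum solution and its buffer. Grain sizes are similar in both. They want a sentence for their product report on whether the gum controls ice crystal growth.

I should measure gum plus yeast against yeast alone, alongside fresh gum and buffer samples, before writing that sentence. Cells can bring out inhibition that a plain solution never shows. I will use washed yeast matched at the density they freeze, the protective gum dose, and three independent replicates. If the gum-to-control grain size ratio with yeast is clearly below both one and the ratio without yeast, inhibition depends on cells. The sparse evidence concerns red cells, so yeast may differ. Meanwhile, I can report only that gum alone showed no detectable inhibition.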